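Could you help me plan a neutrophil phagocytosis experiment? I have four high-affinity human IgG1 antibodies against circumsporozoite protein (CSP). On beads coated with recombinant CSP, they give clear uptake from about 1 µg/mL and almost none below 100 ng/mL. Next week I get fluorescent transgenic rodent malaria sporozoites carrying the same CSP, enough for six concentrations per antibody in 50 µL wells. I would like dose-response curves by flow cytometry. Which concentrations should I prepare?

The usual approach is to copy the bead range, or raise it because parasites move and shed antigen, but either choice will probably overshoot. Beads can greatly understate potency, and antibodies like yours can drive robust uptake of live sporozoites at a few ng/mL. Microgram doses may miss the rising part of the curve and can kill parasites directly, confounding uptake.

1. Start near the concentration where your bead signal disappears and dilute downward. Use 125, 25, 5, 1, 0.2 and 0.04 ng/mL. This choice matters more than any other.
2. Include a no-antibody control and, if available, an Fc-silent variant such as N297G, which should reduce uptake to background.
3. Incubate about 10,000 sporozoites per well with antibody for 25 minutes at 37°C. Add 10,000 neutrophils, centrifuge them together, and incubate for another 25 minutes before measuring uptake.
4. Hold volume and parasite count constant, because binding can deplete such dilute antibody. IgG molecules per parasite equal roughly 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count. Your wells supply about 100,000 at 5 ng/mL.
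5. Use one parasite source, since midgut sporozoites tend to be taken up more readily than salivary gland sporozoites.
6. If you have spare parasites, confirm coating with anti-human IgG and check viability at the top dose without neutrophils.
7. Shift lower if uptake is uniformly high relative to the no-antibody control. If it is still rising at the top, extend upward while monitoring viability. Then space the doses more closely around the midpoint.

The evidence for this range is thin, and the live midpoint and plateau are unknown, so treat your first plate as range finding. Your bead results remain useful for identifying the likely best antibody, although small differences may not carry over.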